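Dear Tomas,

It is easy to mistake a pile of sequencing reads for a bound protein. In ChIP-seq, an antibody pulls down a protein with its attached DNA. Certain regions, though, are already overrepresented in the starting material, probably because they break up and extract readily, and so they look occupied without any real enrichment.

Brain imagers face something comparable. Fitting a small head to a standard template makes the striatum disproportionately large. A fixed quota of its brightest points then comes entirely from the intense centre, and the patient looks healthier than they are.

Both times, a feature of the specimen adds to the signal and is taken for the effect. Your experiment brought them to mind.

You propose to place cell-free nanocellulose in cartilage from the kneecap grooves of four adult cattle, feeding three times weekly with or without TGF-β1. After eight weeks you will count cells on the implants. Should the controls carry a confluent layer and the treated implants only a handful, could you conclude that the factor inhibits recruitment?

Not yet, because by then the specimens may differ in how readily they give up cells, and a generous source inflates the count. Much as fragile chromatin probably yields extra DNA, an eroding articular surface seems to yield extra chondrocytes. TGF-β1 can keep that surface intact, so your controls might win merely by falling apart. Others' experience is mixed, and you need your own evidence.

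Let the cartilage be your record of the starting material. In each vertical section, score erosion blind on a scale from 0 (smooth) to 3 (surface absent) beside the implant count. Compare explants with similar grades, remembering that this check is unvalidated. Unlike head size, erosion responds to treatment, so give the unadjusted result too. If all the controls are eroded and all the treated explants smooth, say that you cannot tell reduced attraction from reduced release.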